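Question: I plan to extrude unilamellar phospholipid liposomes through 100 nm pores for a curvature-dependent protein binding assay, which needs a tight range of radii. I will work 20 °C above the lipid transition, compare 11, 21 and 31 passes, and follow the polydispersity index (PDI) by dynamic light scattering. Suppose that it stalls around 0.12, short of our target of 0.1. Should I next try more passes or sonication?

Best answer: People will ask whether your lipid is too stiff to extrude properly, but that far above its transition it is fluid.

I would look first at the score you are optimising, which is an indirect estimate of spread. Where a signal comes mostly from the biggest objects, a few oversized ones can worsen such a score while a crowd of little ones barely registers. Improving the score therefore need not improve the sample.

Here, a trace of aggregate could hold a good preparation at 0.12. Sonication might break it up while generating tiny, highly curved liposomes, leaving you with a better number and a worse binding assay.

In block copolymer vesicles, probably because of this weighting, a PDI under 0.1 is no proof of narrowness, and 0.08 can belong to a broader batch than 0.13. Nor does √PDI give the width. For your liposomes this is a suspicion, so test it before changing the preparation.

Image all three extrusions by cryogenic transmission electron microscopy, which avoids drying distortion. Measure several hundred liposomes from each, noting very small or multilayered ones, and divide the standard deviation of the radius by its mean. If small-angle X-ray scattering is available, fit the radius spread too, reaching below q ≈ π/R for radius R and using a lipid bilayer model that includes instrumental smearing. These measurements should show whether PDI orders your samples correctly. Pick the pass number by measured spread, and change the process only if that spread is too wide for the assay.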